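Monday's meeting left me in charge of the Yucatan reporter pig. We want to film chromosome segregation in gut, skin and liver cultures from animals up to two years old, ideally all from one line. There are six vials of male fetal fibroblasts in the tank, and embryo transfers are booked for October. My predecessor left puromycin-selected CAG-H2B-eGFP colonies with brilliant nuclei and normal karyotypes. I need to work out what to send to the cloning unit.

Sending those colonies would be quickest, but I need adults. With strong CAG-driven H2B-eGFP, apparently normal piglets can become lame, tremulous and ataxic at three to five months as axons degenerate. Their offspring can be affected too, so I cannot dismiss it as a cloning problem. A karyotype would never warn me.

The best guess is too much fusion protein. Borrowing beta-actin's own transcript should give me about half the brightness, still plenty for filming chromosomes, and is compatible with healthy breeders. I will rebuild.

First I need a Cas9 guide in the ACTB 3′ untranslated region that leaves the coding sequence, stop codon and native polyadenylation signal alone. My donor will be circular, with arms of about 1 kb flanking the encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP, so actin is translated separately. I must check that it carries no promoter, added polyadenylation signal, resistance marker or intact guide site.

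Around day four after transfection I will sort the green fibroblasts, budgeting for only about 2%, and raise colonies from single cells. Primers outside the arms must confirm both junctions and a surviving wild-type allele. Heterozygotes with even nuclear labeling go for nuclear transfer. Being brightest earns a colony no preference.

Once we have pigs, I will match GFP to DAPI in frozen gut, skin and liver. Anything embedded in paraffin will lose its fluorescence and need anti-GFP staining.

Matings will be to wild types, giving about half carriers and avoiding homozygotes, whose health is unknown. Expansion waits until founders and progeny walk normally well past five months, and any affected animal gets brain, spinal cord and muscle pathology. The evidence is thin, dose is not proven to be the cause, and fibroblast brightness may not reflect levels in neurons, so that wait stays in the schedule.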